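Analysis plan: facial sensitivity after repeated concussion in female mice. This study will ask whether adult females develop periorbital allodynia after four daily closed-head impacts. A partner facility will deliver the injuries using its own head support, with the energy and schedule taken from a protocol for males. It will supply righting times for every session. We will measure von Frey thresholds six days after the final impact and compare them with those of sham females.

Impact location will be established before any result is attributed to sex. In males, hits over bregma can produce allodynia while equal hits about 5 mm forward leave thresholds near sham. Righting is similarly delayed at either location, so the facility could match the protocol's settings and righting times yet make females appear resistant through placement alone. Evidence for this pattern is sparse, and it needs testing in females.

Heads will be aligned by external landmarks, and contact will be recorded with an inked piston. A pilot will randomize females to sham, bregma or anterior impact, with equal energy at both sites. Males struck over bregma, with their own shams, will provide a positive control.

For females, we will fit threshold = sham mean + site effect and report the contrast between sites with a 95% confidence interval. The main cohort will be sized for the chosen site. Day-five grimace scores and day-seven trigeminal Egr1 will be supporting outcomes.

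Unchanged thresholds despite delayed righting will prompt a review of the contact records before any increase in energy.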